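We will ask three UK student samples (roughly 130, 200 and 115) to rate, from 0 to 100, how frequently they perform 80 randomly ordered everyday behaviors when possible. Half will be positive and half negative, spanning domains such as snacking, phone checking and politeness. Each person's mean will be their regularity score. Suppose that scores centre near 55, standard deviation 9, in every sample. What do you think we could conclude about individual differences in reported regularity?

A student working through this questionnaire recalls snacking, then phone checking, then politeness, making a fresh and somewhat noisy judgement every few seconds. Someone who snacks constantly need not be especially polite, so the items might rank people too inconsistently for their mean to be useful.

The size of that problem can be estimated. If item-specific scatter within a person is roughly 25 to 30 points, averaging 80 largely independent items leaves an error of about 3 points. That contributes a variance of around 8 to 11 against the observed 81, implying a reliability of roughly 0.85 to 0.9. For noise to explain the whole spread, item scatter would have to be about 80 points, which is impossible on this scale. Clustering within domains would lower the estimate somewhat, but even weakly related items add up to a dependable score.

Over the following ten or fifteen minutes, the student may tire or settle into a favourite part of the scale. Random ordering spreads fatigue across items, and the task is short enough that most people should still be reporting on their usual habits at the end. A personal preference for high ratings would survive averaging, however, and could account for some of the spread. That limits claims about actual behaviour, but the question concerns reported regularity.

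The results would support substantial, probably reliable individual differences in reported regularity, with a similar distribution across all three UK student samples. Assuming approximate normality, about two thirds would score between 46 and 64, and people near opposite ends of that range would be readily distinguishable.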